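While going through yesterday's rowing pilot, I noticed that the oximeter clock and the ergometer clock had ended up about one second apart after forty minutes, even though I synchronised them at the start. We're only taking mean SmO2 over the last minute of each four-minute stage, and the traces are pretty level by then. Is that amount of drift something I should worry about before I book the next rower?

No, go ahead and book the next rower. A one-second shift changes only one sixtieth of your averaging window, and the trace is level there anyway. Even if the second you gained differed from the one you lost by five points, the mean would move by less than 0.1 point, far below normal measurement variation. That much drift is ordinary for two independent clocks and needs no correction.

Keep synchronising before each session so that it doesn't accumulate. If the rowers stop between stages, you could end each averaging window a few seconds early, which keeps the quick rebound in SmO2 out of your mean.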